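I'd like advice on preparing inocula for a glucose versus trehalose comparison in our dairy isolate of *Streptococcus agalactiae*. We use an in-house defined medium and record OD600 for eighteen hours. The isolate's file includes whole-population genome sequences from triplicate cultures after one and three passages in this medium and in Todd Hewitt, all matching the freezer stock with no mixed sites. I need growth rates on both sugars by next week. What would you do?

Most people would begin with an overnight in the defined medium, and for your isolate that is a sound choice.

It becomes risky when a strain and recipe together favor mutations in *fabT*, which encodes the repressor of fatty acid synthesis. Mutants can then accumulate within one to three overnights, and the answer is to preculture in Todd Hewitt, wash, and switch media late. Your sequencing records already cover that window for this very isolate and medium, and the populations stayed wild type.

Go ahead with three colonies, each grown for one night in your usual recipe. Subculture in the morning to an OD600 of around 0.4, then wash twice without sugar. Split each suspension among glucose, trehalose and sugar-free wells, starting at 0.05. Subtract the medium blank and take the growth rate from the linear stretch of ln(OD) over time. List lag separately, because changing sugars may delay growth without affecting its eventual rate. Finally, compare the sugars within each colony and report the average difference with its spread.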